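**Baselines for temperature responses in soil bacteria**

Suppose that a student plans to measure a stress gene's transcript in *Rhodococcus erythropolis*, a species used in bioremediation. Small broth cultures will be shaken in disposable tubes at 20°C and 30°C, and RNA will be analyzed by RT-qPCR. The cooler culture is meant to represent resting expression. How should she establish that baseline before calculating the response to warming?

Setting the incubator does not necessarily define a resting state. In the related species *R. equi*, vapA is off at 30°C in glass, but some plastic tubes activate it. Strongly inducing polypropylene increases its mRNA about 70-fold, reducing a roughly 200-fold contrast with 37°C glass cultures to about threefold. Whether *R. erythropolis* responds to plastic is unproven, so glass is a starting point to be accompanied by a check.

The student should grow one starter in glass and divide it among three glass tubes and at least three tubes from her disposable lot. All are incubated at 20°C with equal volumes and shaking. A further glass culture, under conditions known to induce her gene, serves as the positive control. She then harvests at her intended time and compares the cultures with her own RT-qPCR assay. Replicates in plastic alone would miss any shift that they all shared.

If the lot matches glass, she can adopt it while keeping a glass control in later experiments. Until then, she should grow both temperature groups in glass.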